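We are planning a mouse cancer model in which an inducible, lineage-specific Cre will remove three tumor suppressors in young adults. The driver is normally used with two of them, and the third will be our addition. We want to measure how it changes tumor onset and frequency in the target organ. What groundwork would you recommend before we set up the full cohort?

Start by finding out whether the driver reaches cells outside its advertised lineage, especially in blood vessels. The two-gene model cannot settle that. One GFAP-CreER line causes no cutaneous vascular lesions with Pten/Trp53 deletion, yet causes angiosarcoma in nearly all mice when Ptpn12 is deleted too. It is active in rare skin endothelial cells, and the gene combination determines whether they form tumors. Whether your driver reaches endothelium needs its own test.

Cross it to Rosa-tdTomato and induce at your intended age and dose, with uninduced and Cre-negative controls. Collect the target organ, other internal tissues and skin, even if skin seems irrelevant. A working preparation is 12 µm frozen sections stained with anti-CD31 at 1:100 and tyramide amplification.

Navigate by CD31, checking vessel after vessel for reporter in several mice, and resolve candidates with confocal stacks. Staining just the expected lineage could leave them unrecognized.

Should even a handful recombine, regard them as a possible tumor source. Run the cohort with regular checks for dark skin lesions, and look for internal tumors at necropsy.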